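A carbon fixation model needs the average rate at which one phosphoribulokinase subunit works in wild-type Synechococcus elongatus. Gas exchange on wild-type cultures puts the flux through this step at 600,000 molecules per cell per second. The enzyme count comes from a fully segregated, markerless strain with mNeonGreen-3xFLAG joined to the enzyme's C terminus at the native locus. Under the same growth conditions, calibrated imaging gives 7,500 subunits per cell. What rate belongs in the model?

Start by asking which cells produced each number. The flux J was carried by wild-type enzyme, so the rate per subunit is k = J/W, where W is the wild-type count.

The microscope counted T subunits in a different strain. In this organism, a C-terminal mNeonGreen-3xFLAG fusion tends to accumulate to about half the native level, even when it is a Calvin cycle enzyme with intact regulatory sequences. Write T = rW, where r is the tagged-to-wild-type ratio. Substitution gives k = rJ/T.

Taking r ≈ 0.5 makes W about 15,000 and **k about 40 per second**. Dividing the flux directly by the imaged count gives 80 per second, which credits all the wild type's work to half its enzyme. Better optical calibration cannot help, because the missing molecules really are absent.

The default ratio rests on little evidence, so include no loss in the model's sensitivity analysis. If predictions hinge on k, measure r by mass spectrometry of about four matched cultures per strain, using shared native peptides normalized to the bulk proteome.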